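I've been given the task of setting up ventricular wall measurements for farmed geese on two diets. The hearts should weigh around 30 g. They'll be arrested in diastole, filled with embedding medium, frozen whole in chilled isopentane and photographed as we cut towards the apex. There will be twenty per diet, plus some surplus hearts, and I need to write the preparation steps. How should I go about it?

These will be fluid-filled organs cooled from the outside. In any such object the exterior sets first, leaving a watery interior to expand against something that can barely yield. How comfortably it holds its contents beforehand says little about whether it will survive.

Here I'd expect any failure in the right free wall, since it's much thinner than the left. Each split would cost me a specimen, and if thinner walls split more readily, my averages would drift upward and a dietary difference could shrink.

I therefore won't aim for a lifelike volume. In hearts of a few grams, even one predicted stroke volume can tear the right wall on freezing, probably through expansion of the medium, whereas half leaves it intact with the cavity outlined. Geese are far outside that range, so half is only my opening guess. With stroke volume estimated as 0.175 × M^1.05 mL for M grams of heart, that means about 3.1 mL per ventricle. I'll freeze the surplus hearts in the same isopentane bath and section them, looking for splits and escaped medium. Tears will mean lowering the fraction, and collapsed cavities will mean checking for leaks before raising it. Whichever fraction passes goes into the protocol for both diets.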